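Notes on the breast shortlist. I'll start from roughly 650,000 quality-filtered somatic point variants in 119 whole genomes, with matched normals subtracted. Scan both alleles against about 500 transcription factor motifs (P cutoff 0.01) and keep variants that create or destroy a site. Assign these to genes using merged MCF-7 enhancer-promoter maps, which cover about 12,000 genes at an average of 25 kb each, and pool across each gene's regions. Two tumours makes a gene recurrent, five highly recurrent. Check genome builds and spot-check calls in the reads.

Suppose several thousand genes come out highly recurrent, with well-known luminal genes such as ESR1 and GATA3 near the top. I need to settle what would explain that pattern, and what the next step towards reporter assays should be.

First, how much recurrence would chance give? Spreading 650,000 variants over about 3 Gb gives 0.22 per kb across the cohort, or roughly 5.4 per 25 kb gene territory. The motif filter will remove few, because with 500 motifs, both strands and multiple offsets at P = 0.01, almost any substitution creates or destroys something.

With a Poisson mean near five, about 96% of genes reach two tumours and over half reach five. That is roughly 6,000–7,000 highly recurrent genes without selection, somewhat fewer given unequal territories. ESR1 and GATA3 offer no validation, since MCF-7 is luminal and its active luminal genes probably have especially large mapped territories. Build and read checks cannot help, because passengers are real mutations.

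The pattern is what background mutation and target size predict, so hold the reporter assays. Next, calculate each gene's expected count from callable length, sequence context, tumour burden and local mutation rate, then test for excess with false discovery control. Clone only surviving elements, favouring tight hotspots, and accept that few or none may remain.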